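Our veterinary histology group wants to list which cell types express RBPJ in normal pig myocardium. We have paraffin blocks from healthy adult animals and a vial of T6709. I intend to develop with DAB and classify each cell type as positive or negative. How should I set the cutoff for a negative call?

Before choosing a cutoff, find out whether a pale nucleus really lacks RBPJ. In healthy adult mouse heart, T6709 gives hardly any signal, although a total-RBPJ antibody readily labels myocytes and other cells. Following injury, T6709 becomes strong while the total stain changes little, possibly reflecting a preference for Notch-activated RBPJ. No cutoff can recover protein that an antibody misses.

Reports from different labs are mixed, and pig tissue needs its own check. Put T6709 on one section and a total-RBPJ antibody on the next. For Cell Signaling's rabbit monoclonal, check suitability for pig, then start with pH 9 heat retrieval, 5% BSA blocking and an overnight incubation at 4 °C at 1:300 or 1:2,000. Run no-primary slides for both detection systems, plus knockout material if any is available.

Compare the two stains cell type by cell type. Unless T6709 also gives clear, specific nuclear staining in your normal hearts, set your cutoff and make your list from the total-RBPJ slides.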